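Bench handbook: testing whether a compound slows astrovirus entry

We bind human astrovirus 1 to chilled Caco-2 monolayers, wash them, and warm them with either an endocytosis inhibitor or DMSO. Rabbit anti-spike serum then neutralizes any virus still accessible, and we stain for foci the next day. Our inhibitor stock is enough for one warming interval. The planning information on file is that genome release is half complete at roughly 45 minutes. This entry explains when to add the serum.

The usual choice is an interval below 45 minutes, because uptake precedes uncoating. However, escape from antibody can take far longer than genome release, so that choice can leave too few control foci to reveal inhibition.

1. Fix the serum, dilution, exposure time and temperature, because the timing depends on the stopping procedure as well as the virus and cells.
2. Add serum to unwarmed wells. More than a few foci suggests incomplete neutralization or accidental warming.
3. Run DMSO alone for 0, 30, 60, 120, 180 and 240 minutes. This is the decisive step, and it costs no inhibitor. Extend the series if counts keep rising, and sample earlier if half has escaped by 30 minutes.
4. Divide foci with serum by foci without it, and interpolate the time giving 0.5. Controls will then have enough foci to show a decrease.
5. Test the inhibitor at that time against its own serum-free wells, which account for its other effects on infection. Slower entry lowers the fraction.

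If calibration is impossible, warm for about two hours with serum, or one with a monoclonal. These estimates rest on very few antibody preparations, so run step 3 when you can.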